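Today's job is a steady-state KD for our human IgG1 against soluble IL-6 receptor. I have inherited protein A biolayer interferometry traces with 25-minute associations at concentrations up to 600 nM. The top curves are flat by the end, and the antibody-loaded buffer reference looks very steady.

I cannot call those plateaus equilibrium yet. Antigen makes some antibodies come off protein A faster, so ongoing binding and shedding can cancel. A reference without antigen misses this, however steady it looks. I will run equally loaded sensors for up to two hours in 600 nM receptor, unrelated protein, and buffer, plus receptor against an unrelated antibody. If only the matching pair's raw trace falls faster than the reference, I will switch to covalent amine coupling. I will keep the inherited plateaus only if covalent curves and constants agree.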